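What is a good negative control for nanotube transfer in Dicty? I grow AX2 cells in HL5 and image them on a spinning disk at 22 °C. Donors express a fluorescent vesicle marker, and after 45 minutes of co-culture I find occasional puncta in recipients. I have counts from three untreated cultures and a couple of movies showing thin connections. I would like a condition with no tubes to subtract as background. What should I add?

The usual choice, borrowed from mammalian work, is latrunculin, but in Dictyostelium it can give you more tubes. Expect an increase of about 25 times with 10 µM latrunculin B. Tubes appear in 5 µM latrunculin A as well. Microtubules may hold them up even as the cells lose F-actin and round off, so a convincing-looking control could subtract away real transfer.

**Add 50 µM cytochalasin D instead.** It should leave no detectable tubes, even with latrunculin B present.

Split your co-culture four ways, into solvent only, cytochalasin D, 10 µM latrunculin B, and the two drugs together. You can easily miss the few tubes in normal cultures, so latrunculin serves as your visibility check, while the mixture challenges the block. Top everything up to the same DMSO level, which is 0.35% if your cytochalasin stock is 20 mM and your latrunculin stock is 10 mM.

Your 45 minutes at 22 °C fits the 20–60 minute treatment window. Go straight to the microscope with the drugs still on. Washing reverses the latrunculin effect, and fixative breaks tubes.

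Collect at least ten stacks per dish with a 0.2–0.5 µm step, and do the whole experiment three times independently. Look for slender bridges that run at least partly above the coverslip, checking brightfield because an actin reporter can look patchy. Divide the tube count and the connected-cell count by total cells, and multiply each by 100.

Try to score around 1,000 cells per condition. Seeing none then means fewer than about 0.3 tubes per 100 cells at 95% confidence (300/N, assuming independence).

When the latrunculin dish is rich in tubes and both cytochalasin dishes lack them, take vehicle transfer minus cytochalasin-only transfer. Report it as cytochalasin-sensitive, since crawling and engulfment can suffer too. This control has had little validation, particularly for cargo, so also try to catch a vesicle making the crossing.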